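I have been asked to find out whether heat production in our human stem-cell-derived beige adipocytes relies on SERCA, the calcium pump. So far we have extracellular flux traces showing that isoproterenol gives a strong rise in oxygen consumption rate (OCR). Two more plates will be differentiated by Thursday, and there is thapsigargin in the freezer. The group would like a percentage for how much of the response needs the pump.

What will I measure the response from? Thapsigargin can raise resting respiration without moving the stimulated peak. Suppose vehicle wells went from 80 to 240, while treated wells climbed to 120 on the drug and then also reached 240. Increments of 160 and 120 would have me reporting 25% inhibition with identical stimulated respiration.

So I need a reading before the drug touches the cells. Pretreating in the incubator would lose it. Subtracting thapsigargin-only wells would repeat the error, because it assumes that the two effects add.

I will use medium with glucose and 2% fatty-acid-free albumin, and first record untreated OCR, B. Port A will deliver 5 μM thapsigargin or vehicle, and I will read every six minutes for about an hour to get D. Next comes 100 nM isoproterenol, read through its peak, P. Oligomycin will tell me whether the response is ATP-linked, and antimycin A will end the run.

After plotting the full traces, I will compare D − B, P − B and P − D between groups. My number comes from the group means:

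Sensitive fraction = 1 − (P − B)drug / (P − B)vehicle.

If only P − D shrinks, I have not shown dependence. If P − B falls too, dependence is plausible once I exclude toxicity.

An unchanged peak needs checking as well, since albumin may bind the drug, another pathway may compensate, or the cells may be at their respiratory ceiling. I will test headroom with FCCP in parallel wells and follow up with SERCA2 knockdown and 20 μM BAPTA-AM. Combined ATGL and HSL inhibition will be my positive control.

The evidence for this shift is limited and comes from cultured mouse UCP1-knockout brown adipocytes. Our human cells may differ, and D − B will tell me.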